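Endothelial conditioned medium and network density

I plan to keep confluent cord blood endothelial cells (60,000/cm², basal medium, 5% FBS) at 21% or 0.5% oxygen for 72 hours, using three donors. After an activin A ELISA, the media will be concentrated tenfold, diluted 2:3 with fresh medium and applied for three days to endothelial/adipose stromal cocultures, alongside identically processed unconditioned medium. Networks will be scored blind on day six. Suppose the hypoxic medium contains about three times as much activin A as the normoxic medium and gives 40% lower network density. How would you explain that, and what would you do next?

Activin A offers a plausible link between your two results. It can restrain endothelial growth through ALK4 and SMAD2/3, and it pushes adipose stromal cells towards a smooth muscle-like state that supports networks less well. The roughly 25 kDa dimer should be retained by a 3 or 10 kDa membrane.

However, the concentrator also retains other proteins altered by hypoxia. Soluble Flt-1 matters most, because these cocultures depend on stromal VEGF, and sequestering it could plausibly produce a 40% loss. The cocultures also make their own activin A, so your threefold difference matters only if the delivered dose is appreciable against that background. Measure both proteins in the final media and coculture supernatants.

You are concentrating serum too, to roughly 20–35% equivalent depending on what 2:3 denotes. That could shift baseline density, but it is matched across arms and cannot by itself explain the difference. Cell death at 0.5% oxygen could release inhibitory material, although endothelial cells are largely glycolytic and tolerate hypoxia well. Intact monolayers and similar final counts would dispose of that concern.

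My working explanation is that hypoxia makes the endothelial secretions inhibitory, with activin A a likely but unproven contributor. First check your unconditioned control: density below it indicates active inhibition, whereas density at or above it could mean lost support. Next, treat all three media with an activin A neutralising antibody or isotype control, and ask whether the gap between hypoxic and normoxic media narrows. Since the antibody also blocks activin made by the coculture, confirm the source by immunodepleting the hypoxic medium and adding back the measured amount, and spike normoxic medium to the same level. Rescue by depletion, reversed by add-back, would establish activin A's contribution. If rescue is partial or absent, deplete soluble Flt-1 next.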